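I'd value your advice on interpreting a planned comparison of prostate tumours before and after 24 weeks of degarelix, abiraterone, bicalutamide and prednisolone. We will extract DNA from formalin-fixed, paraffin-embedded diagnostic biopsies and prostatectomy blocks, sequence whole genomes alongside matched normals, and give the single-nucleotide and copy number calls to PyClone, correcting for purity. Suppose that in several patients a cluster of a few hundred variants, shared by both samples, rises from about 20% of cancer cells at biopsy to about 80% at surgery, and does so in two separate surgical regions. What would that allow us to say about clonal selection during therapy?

Formalin damage is the first consideration, because cytosine deamination produces false low-frequency variants that can resemble a subclone. However, those lesions arise largely independently in each block. To explain this result, the same few hundred positions would have to be altered in the biopsy and both surgical regions, then rise together to a high frequency. That is implausible. Damage may inflate sample-specific clusters and blur the 20% estimate, but it would not create this shared cluster.

Purity and copy number errors also deserve thought, since treated tumours can be sparse. A fourfold shift would require a gross error, however, and a purity error would move truncal variants too. Truncal variants near 100% in each sample, with the cluster spread across chromosomes, would dispose of this concern.

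Spatial sampling is the more substantial limit. Prostate tumours are patchy, and a biopsy could catch the edge of an already dominant clone. Agreement between two surgical regions makes a chance local pocket unlikely, and recurrence across patients adds weight, provided comparable reverse shifts are not hidden by picking only favourable cases. Neither fully establishes the baseline, so additional diagnostic cores from the same lesion would be the most useful reinforcement.

The result would support a subclone that existed before treatment and became relatively enriched in the sampled residual tumour, with selection during therapy the likeliest reading. It would not show absolute growth, since preferential loss of other cells gives the same fractions, nor identify which drug or variant was responsible.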